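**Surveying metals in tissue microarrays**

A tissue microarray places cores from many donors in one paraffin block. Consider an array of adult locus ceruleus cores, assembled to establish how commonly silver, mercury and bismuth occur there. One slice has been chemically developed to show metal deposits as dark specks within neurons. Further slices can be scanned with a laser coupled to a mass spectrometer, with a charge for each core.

Budget for scanning every core. Although autometallography can reveal a handful of molecules, they must belong to a reactive inorganic deposit. Ablation measures an element however it is bound. Chemical form probably governs their disagreement more than sensitivity does, and selecting cores with either technique will undercount metal.

Stain one slice alongside a known positive, and map silver-107, mercury-201 and bismuth-209 on the next. Verify that each core includes the nucleus, distrust signal at its rim, and score the slices separately. Report all four outcomes, then calculate the following with a binomial interval:

Missed fraction = donors positive only by ablation ÷ all stain-negative donors.

Allow for a value of one half or higher, with silver the commonest finding. This expectation has a narrow basis, largely in multiple sclerosis tissue, so let the array's own value replace it.

A core positive in both tests still has specks of unknown identity. Pretreat a further slice with potassium cyanide, observing local safety procedures, and stain it. Disappearance favours silver, whereas resistant specks indicate mercury or bismuth.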